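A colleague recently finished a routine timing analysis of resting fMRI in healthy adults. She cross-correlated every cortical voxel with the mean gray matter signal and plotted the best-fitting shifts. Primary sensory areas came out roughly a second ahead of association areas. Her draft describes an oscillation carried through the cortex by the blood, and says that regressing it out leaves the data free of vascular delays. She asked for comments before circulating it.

The map is useful, but both claims need revising. Differences in arterial arrival reach only about half a second, while local hemodynamic responses vary by seconds. A simultaneous trigger could therefore create her apparent wave. Network signals carry similar delays, so regression will leave them behind, even if the regressor is shifted for each voxel.

Labs disagree on this, so she should test it herself. She should filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and search shifts within ±6 seconds. She should retain peak correlations above about 0.3, checking that cutoff against an autocorrelation-adjusted null.

The most valuable addition is a wide-field reversing checkerboard, shown for 6 seconds with 24-second rests. She should map lags against the activated region's mean, center both maps, correlate them over shared voxels, and test the Fisher-transformed correlations across participants. Agreement would show that the pattern needs no traveling trigger.

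Her draft should then describe the lags as most likely reflecting regional differences in hemodynamic response timing, while acknowledging that transport contributes in draining veins.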